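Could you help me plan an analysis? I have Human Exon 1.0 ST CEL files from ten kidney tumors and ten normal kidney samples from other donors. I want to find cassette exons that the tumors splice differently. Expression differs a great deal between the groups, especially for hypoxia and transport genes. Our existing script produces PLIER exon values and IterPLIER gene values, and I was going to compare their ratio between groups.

An exon-to-gene ratio removes expression changes only when both estimates respond equally to them. Yours would not, because IterPLIER exaggerates changes relative to PLIER. You would see false skipping in induced genes and false inclusion in repressed ones, even at strict p-values. I suggest this plan.

1. Most importantly, summarize both levels with RMA. Run `apt-probeset-summarize -a rma` once with core probesets (`-s`) and once with core meta-probesets (`-m`). Leave the log2 output untransformed.
2. Include `-a dabg` and antigenomic background probes in the exon run. An exon is present in a group if at least five of its ten samples have p < 0.05.
3. Retain uniquely hybridizing exons present in either group, from genes with at least half their exons present in each.
4. Test exon minus gene signal between groups. The group difference is the splicing index.
5. Plot that index against log2 gene fold change, expecting almost no correlation.
6. Verify your best candidates by RT-PCR, since removing this bias does not guarantee that individual calls are right.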